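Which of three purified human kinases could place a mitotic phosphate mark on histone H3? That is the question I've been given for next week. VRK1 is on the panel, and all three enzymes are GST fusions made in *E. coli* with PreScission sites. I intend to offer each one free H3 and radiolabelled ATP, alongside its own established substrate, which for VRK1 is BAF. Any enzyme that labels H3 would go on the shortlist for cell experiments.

As drafted, this would shortlist VRK1 on misleading evidence. GST-VRK1 labels free H3, but cleaved, His-tagged and FLAG-tagged VRK1 don't detectably do so. BAF labelling survives GST removal unchanged, so my control would give no warning, and replicates would just reproduce the band.

I need GST-free VRK1 from the outset. I'll digest with PreScission protease for 22 hours at 4 °C, then use glutathione resin to take out free GST and the GST-tagged protease. The cleaved enzyme goes beside the fusion on both H3 and BAF, matched in molarity, with signals below saturation. I expect it to label BAF and give no detectable H3 band.

The effect is known for VRK1 and isn't established for my other two kinases. They will get the same comparison, each with its own control substrate.

A blank lane won't exclude activity on every form of H3, since FLAG-tagged VRK1 acts weakly on a short H3 peptide read by antibody. I'll word the result as applying to free H3 by radiolabelling, and build the shortlist from the GST-free lanes.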